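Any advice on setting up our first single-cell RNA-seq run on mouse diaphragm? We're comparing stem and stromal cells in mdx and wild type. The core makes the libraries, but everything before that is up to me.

I'd use three or four age-matched males per genotype on the same background, keep each mouse as a separate sample and process both genotypes together each day. Do a practice prep on mdx first, since fibrosis and debris make it the harder tissue.

- Take the costal diaphragm, trim off tendon and fat, and mince finely. Save a strip for histology.
- Digest at 37°C in collagenase II at about 800 U/mL for 45 to 60 minutes, wash, then give 30 minutes in 100 U/mL collagenase with 1 U/mL dispase. Shorten this as far as pilot yields allow, moving released cells to ice halfway. Keep timings identical, because digestion induces stress genes and starts activating satellite cells, partly through p38 and JNK. Inhibitors blunt this, but I'd omit them here because they could mask real mdx differences.
- Triturate, filter at 40 µm and keep everything cold afterwards.
- Sort live, CD45-negative, CD31-negative, Ter119-negative singlets through a 100 µm nozzle, or immune cells will dominate the mdx libraries. Add some back if their signalling interests you.
- Deliver roughly 1,000 cells/µL at over 85% viability in EDTA-free PBS with 0.04% BSA, after checking the core's requirements. Aim to recover 5,000 to 10,000 per mouse.

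If satellite cells are scarce in the pilot, sort them separately and enrich, taking population proportions from the flow data. Nuclei are better if you need myofibres or must freeze tissue.

Ask about multiplexing to cut costs, and compare genotypes by pseudobulk, with the mouse as your replicate.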